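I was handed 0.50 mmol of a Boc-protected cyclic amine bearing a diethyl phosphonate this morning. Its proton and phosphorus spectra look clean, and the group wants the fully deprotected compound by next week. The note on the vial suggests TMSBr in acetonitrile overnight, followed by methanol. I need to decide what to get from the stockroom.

Where do the two ethyl groups go? They become 1.0 mmol of ethyl bromide, sharing a flask with an amine that is losing its Boc group. That can give N-ethyl product even at room temperature. Leaving out base is no guarantee, since these dry conditions may not generate enough acid to keep the nitrogen protonated.

I therefore need 3-mercaptopropyl silica and triethylamine, both present from the start. The thiol captures ethyl bromide, presumably with help from the base. For four equivalents at 1.2 mmol/g, I will weigh 1.67 g of dry silica and slurry it with the substrate and 2.0 mmol of triethylamine in dry acetonitrile under nitrogen. Then I will add 4.0 mmol of TMSBr dropwise at 0 °C and stir at room temperature until LC-MS shows full deprotection.

Afterwards I will filter, evaporate, hydrolyze for an hour in aqueous methanol, add aqueous methanol washes of the silica, and desalt. These amounts are only starting points, so a small portion goes first, with a check for material 28 mass units too heavy.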